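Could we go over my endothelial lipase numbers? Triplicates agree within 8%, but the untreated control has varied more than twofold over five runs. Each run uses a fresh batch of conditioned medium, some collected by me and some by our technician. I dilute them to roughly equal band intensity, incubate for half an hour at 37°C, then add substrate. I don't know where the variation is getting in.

The variation is most likely coming in with the batches, since your triplicates show that pipetting is fine. A blot counts both active and inactive EL, so equal bands don't mean equal activity. EL decays quickly when warm, and differences in collection time or delay before chilling could easily give you twofold. Your half hour at 37°C can widen the gap if timing, pH or heparin differs. Heparin at around 1 U/ml can speed EL's decay, and if you harvest with it, diluting by band intensity may leave different amounts in each run.

First sort the five runs by who collected the medium and by final heparin concentration. Then assay any frozen leftovers on one plate, with and without the incubation, or have both of you harvest parallel dishes. Differences present from the start point to the harvest, while differences appearing after warming point to the medium's composition. In that case, equalise heparin and see whether the gap closes. If the batches agree both ways, look at daily substrate preparation, incubation timing and reader gain.

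The practical fix is to make one large pool, freeze single-use aliquots at -80°C and dose by activity, diluting in mock medium with matched heparin. Agree on cell density, heparin concentration (0.1 U/ml is enough for an overnight harvest) and collection time, add 20 mM HEPES at pH 7.4, and chill immediately. Drop the incubation if your treatment doesn't need it, and otherwise time it exactly.

Your five runs are probably still usable. Express each result as a percentage of its own untreated control, and check that the rates were linear and the treatment effects agree.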